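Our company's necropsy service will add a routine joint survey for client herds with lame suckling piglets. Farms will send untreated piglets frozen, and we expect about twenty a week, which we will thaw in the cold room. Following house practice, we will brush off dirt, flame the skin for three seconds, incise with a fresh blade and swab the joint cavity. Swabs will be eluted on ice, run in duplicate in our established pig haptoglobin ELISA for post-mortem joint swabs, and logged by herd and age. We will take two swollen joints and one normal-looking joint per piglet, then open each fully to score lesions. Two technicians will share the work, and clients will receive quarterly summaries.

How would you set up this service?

A high haptoglobin reading from a joint need not mean arthritis in that joint. The protein circulates in blood, so a piglet with navel infection or pneumonia could have raised values everywhere, and post-mortem seepage could add to them. The design already allows for this. A systemic rise should also lift the normal-looking joint from the same animal, whereas local inflammation should favour the swollen ones. Opening all three then shows whether the swelling was synovitis, bruising or an abscess outside the capsule, and whether the comparison joint was really normal.

Freezing is the next plausible source of trouble, since it lyses red cells and haemoglobin binds haptoglobin, which can affect some assays. However, this ELISA is already established for post-mortem joint swabs, where some haemolysis is expected, and all three joints share the same freezing and thawing history. Haptoglobin itself should tolerate one freeze and a cold thaw. Some added scatter is possible, but I doubt it would create a consistent difference that also tracked the lesion scores.

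Flaming might seem a threat to a protein in such small joints, but three seconds on chilled skin is unlikely to heat the cavity enough to matter. Any surviving skin bacteria would be a concern for culture, but have little opportunity to affect a host protein eluted on ice. Baseline haptoglobin changes over the first weeks of life, which recording age addresses, and differences in the technicians' swabbing should largely cancel within a piglet. Sixty swabs a week in duplicate amounts to about two plates, a comfortable load for two people.

The service can go ahead as described. Its quarterly summaries should give clients a fair account of joint inflammation among the lame piglets they submitted, which is a narrower matter than herd prevalence or the organism responsible.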